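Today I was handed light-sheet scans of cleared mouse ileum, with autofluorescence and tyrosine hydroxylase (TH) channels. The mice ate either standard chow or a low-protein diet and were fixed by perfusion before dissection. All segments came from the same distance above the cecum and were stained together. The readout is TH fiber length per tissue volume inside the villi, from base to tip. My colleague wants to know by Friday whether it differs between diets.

I will outline the villi on autofluorescence at a fixed position, avoid visible tears, and measure as usual.

I did stop to think about the outside of these tubes. Cleared gut can lose its outer muscle and myenteric plexus while still looking whole, and bright axon bundles from the mesentery can slip into an outline drawn with TH hidden. Both matter when the number describes the wall, because the first removes signal from the region and the second adds it. For that job I would inspect a 3D reconstruction, keep only stretches with both plexuses, and cut off the bundles.

Here, though, the region runs from villus base to villus tip. It contains no outer muscle, neither plexus and no mesenteric bundles. The villus fibers were also fixed before anyone handled the gut, so a patch of muscle lost afterward would leave their length unchanged. Rejecting such patches would only throw away usable villi.

My plan is therefore short.

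1. I will have the files coded so that I cannot tell the diets apart.
2. I will take the same length from the middle of every scan.
3. I will outline whole, untorn villi on autofluorescence, leaving out luminal contents.
4. I will trace TH fibers inside those outlines with the same settings throughout. Any rounded TH-positive cells will stay out of the tracing, since I am measuring fibers.
5. I will divide total traced length by outlined volume to get one value for each mouse.
6. I will decode the files and compare diets, treating the mouse as the unit.

Position and staining batch are already matched, so neither needs further work. I will report the result as TH-positive fiber length per villus volume, and I can start drawing outlines this afternoon.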